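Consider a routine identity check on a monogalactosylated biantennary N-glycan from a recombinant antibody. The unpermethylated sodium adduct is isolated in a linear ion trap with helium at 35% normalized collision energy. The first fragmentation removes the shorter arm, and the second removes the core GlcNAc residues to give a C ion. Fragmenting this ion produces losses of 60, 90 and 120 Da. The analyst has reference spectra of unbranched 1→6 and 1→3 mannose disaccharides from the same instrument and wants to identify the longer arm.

Compare the spectrum directly with the two disaccharide references, and assign the linkage that matches.

A different 1→6 reference is needed when the final step in preparing the ion removes the 3-arm from a 3,6-branched mannose. That route gives losses of about 4:6:1, so a pure 1→6 isomer can be mistaken for 1→3 or for a mixture. In this case, the core was removed last. The ion therefore behaves like one that was never branched, and the ordinary references apply without adjustment.

First, confirm that the selected mass corresponds to the branching mannose with only the longer arm attached. Cross-ring cleavage occurs mostly at this reducing residue, so its losses reveal how that arm is linked.

Second, measure the intensities of the 60, 90 and 120 Da losses in the sample and both references. The expected ratios are empirical and may vary between instruments, so check that the disaccharides reproduce them. The 1→6 reference should give about 5 : 3.5±1 : 1±0.5. In the 1→3 reference, the 90 Da loss should be at least five times each of the others.

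Third, make the assignment. If the sample's 60 Da loss leads and its 90 Da loss is about 0.7 times as intense, the galactose is on the 6-arm. If its 90 Da loss dominates fivefold, the galactose is on the 3-arm. A 90 Da loss that exceeds the ordinary 1→6 range without such dominance is a reason to suspect both isomers, because the preparation used here does not account for the excess.

Finally, report the assignment together with the intensities and the fragmentation order. State it as the identity of the predominant isomer, since the tolerances leave room for a small amount of the other.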